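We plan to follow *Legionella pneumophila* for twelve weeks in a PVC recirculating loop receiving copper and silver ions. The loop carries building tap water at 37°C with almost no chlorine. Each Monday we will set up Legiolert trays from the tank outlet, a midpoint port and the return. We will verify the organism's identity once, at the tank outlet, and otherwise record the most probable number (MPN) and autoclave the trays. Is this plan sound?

Only one of the three ports gets an identity check. In such plumbing, false positives can repeatedly saturate one port's trays while another gives true positives. The pattern is known from just one port on a similar loop, so check your own as follows.

1. Hold the first positive trays from all three ports, because color cannot identify what grew and no port validates another.
2. Pick five to ten positive wells per tray at random, to avoid favoring the darkest, and run *L. pneumophila* qPCR.
3. Spike an aliquot with *L. pneumophila* to reveal inhibition. If it fails to amplify, dilute or purify the well contents and repeat.
4. Do the same before autoclaving any later tray that is saturated, surprising or decisive, since errors there could misdirect treatment.
5. Where wells consistently confirm, report the MPN and move to spot checks, rechecking when conditions change.
6. Where wells fail but the spike amplifies, mark the MPN unreliable, since this check cannot correct it. Keep confirming that port, and judge treatment from culture plates and confirmed results.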